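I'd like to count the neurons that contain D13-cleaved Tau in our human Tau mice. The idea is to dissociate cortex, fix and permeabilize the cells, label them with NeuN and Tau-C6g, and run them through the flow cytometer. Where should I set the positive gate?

A cell fluoresces whenever antibody sticks, whatever it sticks to. In paraffin sections, Tau-C6g stains wild-type mouse brain, which reportedly lacks its epitope, so check your suspensions before gating.

Prepare wild-type neurons, transgenic neurons and a positive control identically, with and without primary antibody. Correct detection background, then require wild-type cells to remain at baseline with Tau-C6g. Also require the transgenic shift to disappear after preadsorption with Caspase-6-digested Tau, but not undigested Tau. If both tests pass, gate above the wild-type population. If either fails, switch assays.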